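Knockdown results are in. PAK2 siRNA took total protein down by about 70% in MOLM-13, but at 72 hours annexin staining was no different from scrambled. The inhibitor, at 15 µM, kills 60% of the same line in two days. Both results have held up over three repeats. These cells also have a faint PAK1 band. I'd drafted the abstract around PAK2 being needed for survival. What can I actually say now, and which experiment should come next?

You can say that the inhibitor kills MOLM-13 cells, whereas about 70% PAK2 depletion does not increase apoptosis at 72 hours. You can't yet say PAK2 is needed for survival, so take that out of the abstract.

Off-target killing is common at 15 µM. However, active PAK2 can stay high after most of the protein has gone, or PAK1 may compensate, since a faint band can simply reflect a weak antibody. So first blot phospho-PAK (Ser144/Ser141) and total PAK in your knockdown, beside cells given the inhibitor for two hours. If only the drug substantially lowers the phospho signal, the siRNA hasn't tested dependence.

I'd then make a CRISPR knockout of PAK2, alone and with PAK1, by electroporating Cas9 ribonucleoprotein, using two guides per gene and a safe-locus control. Work with pools, because cloning selects for survivors. Confirm protein loss around day four, and follow annexin, counts and knockout allele frequency for two weeks. Treat any viable knockouts with the inhibitor at about 1 to 30 µM. If it is IPA-3, match cell densities, since sparser cultures can accumulate more per cell.

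If PAK2 knockouts die or drop out, your dependence claim is back, though linking the drug to it would take rescue with a resistant mutant. If only double knockouts suffer, the kinases are redundant. If double knockouts thrive and the drug still kills them, it acts elsewhere.

If the abstract is due sooner, try combined PAK1 and PAK2 siRNA and an unrelated inhibitor such as G-5555, checking phospho-PAK after knockdown or two hours of drug. Full suppression without death would argue strongly for an off-target effect. Meanwhile, use the wording in my first sentence.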